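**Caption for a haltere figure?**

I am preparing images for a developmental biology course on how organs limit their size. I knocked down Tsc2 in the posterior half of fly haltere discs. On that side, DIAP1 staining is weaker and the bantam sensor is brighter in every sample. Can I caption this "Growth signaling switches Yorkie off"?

**Best answer:** Check fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter first, with Yorkie knockdown as a control. Tsc2 loss hyperactivates TOR, which in wing discs lowers DIAP1 and bantam activity without detectably inhibiting Yorkie. Both oppose apoptosis, so one death-promoting response could explain their agreement. Evidence is thin, so halteres need their own test. Keep your caption only if the reporters fall, and settle conflicts by measuring enhancer occupancy. Staining Yorkie after blocking TOR is no shortcut: in the wing pouch it becomes more nuclear and less phosphorylated while binding and output decline.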